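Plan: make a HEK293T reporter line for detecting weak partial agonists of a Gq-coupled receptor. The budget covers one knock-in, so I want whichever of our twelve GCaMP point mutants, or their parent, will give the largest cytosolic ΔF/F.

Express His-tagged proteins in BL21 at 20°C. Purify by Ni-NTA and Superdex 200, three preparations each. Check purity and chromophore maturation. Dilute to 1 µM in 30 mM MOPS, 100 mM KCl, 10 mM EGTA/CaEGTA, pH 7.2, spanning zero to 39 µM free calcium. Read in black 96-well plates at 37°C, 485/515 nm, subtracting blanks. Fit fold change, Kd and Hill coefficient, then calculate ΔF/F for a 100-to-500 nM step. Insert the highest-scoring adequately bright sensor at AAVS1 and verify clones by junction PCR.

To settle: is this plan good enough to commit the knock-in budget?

What we need from this screen is a ranking that survives the move from buffer to cytosol. The purification looks sound, since gel filtration removes aggregates and the maturation check catches poorly formed protein. Concentration errors largely divide out of ΔF/F, and 1 µM sensor will hardly disturb 10 mM calcium buffer. Temperature, pH and ionic strength are also sensibly close to those inside a cell.

However, cytosol contains roughly 0.5 to 1 mM free magnesium, crowded protein and calmodulin-binding partners, all missing from our wells. Magnesium competes at the calcium-binding sites, while the other components can shift the sensor's conformational balance. If all thirteen proteins moved equally, we might still pick correctly. But mutations that tune calcium binding or resting fluorescence can also change these sensitivities, and the response is steeply cooperative. As a rough illustration, with a Hill coefficient of three, a 30% rise in Kd halves the bound fraction well below the midpoint. That could easily reorder close relatives.

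The denominator matters too. A very dim resting sensor scores beautifully against a clean blank, but in cells its baseline includes autofluorescence, especially with modest expression from AAVS1. Maturation in bacteria at 20°C also cannot guarantee folding at 37°C. Finally, weak partial agonists may produce brief rises well short of 500 nM, favouring a faster or more sensitive variant than our equilibrium calculation selects. Junction PCR would reveal none of this, and by then the money would be spent.

I would not commit the knock-in on the purified ranking alone. I am fairly confident that the risk of choosing an inferior sensor justifies one added step, although the buffer winner might still prevail. We should transiently express all thirteen in HEK293T cells carrying the receptor, use a co-expressed red marker to compare similarly low expression levels, and measure ΔF/F at 37°C under weak receptor stimulation. The adequately bright sensor that wins there should go into AAVS1.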